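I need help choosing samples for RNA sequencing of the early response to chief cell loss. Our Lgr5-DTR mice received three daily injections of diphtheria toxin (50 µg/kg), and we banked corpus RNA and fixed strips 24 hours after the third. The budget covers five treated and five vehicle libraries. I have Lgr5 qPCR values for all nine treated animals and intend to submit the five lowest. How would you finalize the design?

Reselect the animals using your fixed strips. A well-ablated corpus can contain control amounts of Lgr5, probably through induction in survivors, so your ranking could discard the very responders you want. Lgr5 in situ staining shares that weakness.

Label chief cells for gastric intrinsic factor (GIF) and compute depletion as 1 − (GIF+ cells per gland ÷ vehicle mean). Choose five at random from mice with near-complete loss and matching histology, whatever their Lgr5. Because this masking is not reported consistently across labs, plot Lgr5 against depletion to see whether your cohort shows it.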